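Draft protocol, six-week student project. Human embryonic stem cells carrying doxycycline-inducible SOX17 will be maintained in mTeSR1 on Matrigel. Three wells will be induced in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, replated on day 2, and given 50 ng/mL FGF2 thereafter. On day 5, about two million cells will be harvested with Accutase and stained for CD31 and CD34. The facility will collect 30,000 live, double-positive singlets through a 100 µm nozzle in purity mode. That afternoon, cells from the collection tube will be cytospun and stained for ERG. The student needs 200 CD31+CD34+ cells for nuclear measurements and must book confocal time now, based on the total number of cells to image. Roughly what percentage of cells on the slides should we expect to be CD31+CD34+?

The fraction of the day 5 culture that becomes endothelial is uncertain, but a cell reaches these slides only after passing the live, singlet and double-positive gates. Poor induction would therefore lengthen the sort or reduce its yield, with much less effect on what is in the tube. Collecting 30,000 from two million requires 1.5% before losses, and even a substantial shortfall would leave far more than 200 cells.

Accutase could trim surface epitopes, but it acts before staining. A cell that lost too much signal would go to waste. A negative cell could enter by clinging to a positive one, sharing its droplet or falling just inside a gate. Singlet gating and purity mode suppress the first two routes, and such sorts typically give about 90 to 98% purity when the populations are reasonably separated.

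Once collected, the cells spend a few hours in the tube before being spun onto glass and fixed. That is too little time for appreciable loss of identity or for contaminants to overgrow them. Passage through a 100 µm nozzle is relatively gentle, and although some cells will rupture or wash off the slide, nothing here suggests losses selective enough to change the proportion much. Permeabilisation for ERG may dim the surface labels, but that would not alter which cells were sorted, and the measurement does not require identifying them again.

The slides should therefore be about 95% CD31+CD34+, with high confidence in roughly 90% or better, based on typical sorter performance. At 95%, about 211 imaged cells supply the required 200, and at 90% about 223 do. Booking confocal time for about 250 cells covers that range and leaves room for damaged or overlapping nuclei.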